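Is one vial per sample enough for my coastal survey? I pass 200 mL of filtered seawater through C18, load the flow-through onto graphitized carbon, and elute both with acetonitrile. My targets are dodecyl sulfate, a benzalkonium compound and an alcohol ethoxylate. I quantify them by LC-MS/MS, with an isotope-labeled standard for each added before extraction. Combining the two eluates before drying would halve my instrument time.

Yes, combine them. The usual reason for keeping these eluates apart applies to dye colorimetry. There, anionics keep cationics from binding their dye, while cationics raise the cobalt thiocyanate reading for nonionics. Because C18 and carbon partly separate the interfering classes, people using dyes should assay each extract and sum afterwards.

You are measuring by LC-MS/MS. The column separates your compounds and the detector identifies them by mass, so no result depends on dye binding.

Pool the eluates, dry them under nitrogen, and redissolve the residue in a solvent suited to your starting mobile phase. Divide each analyte's peak area by that of its labeled standard, and convert the ratio to an amount using your calibration and the amount of label added. Dividing by 0.200 L gives the seawater concentration.

Keep your normal quality controls, including a procedural blank and a spiked seawater sample. Electrospray has its own matrix effects, which coeluting labeled standards largely compensate for, along with extraction losses. If those controls pass, one injection per sample will do.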